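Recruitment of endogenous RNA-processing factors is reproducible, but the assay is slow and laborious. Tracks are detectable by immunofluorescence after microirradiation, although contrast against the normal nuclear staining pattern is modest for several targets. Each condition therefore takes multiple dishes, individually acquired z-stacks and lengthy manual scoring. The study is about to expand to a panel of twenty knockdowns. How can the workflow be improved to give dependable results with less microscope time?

Improve the contrast first, since that is probably why you need stacks and manual scoring. For RNA-processing factors, I'd try pre-extraction with RNase A, which removes much of the RNA-bound background. Treat twice for 3 minutes at room temperature with CSK buffer containing 0.7% Triton X-100 and 0.3 mg/mL RNase A, rinse gently, and fix in 2% paraformaldehyde for 15 minutes. Pilot each target against detergent alone, and omit RNase wherever it removes the track too.

For mainly nucleolar targets, pilot 40 nM actinomycin D for one hour before irradiation. Inhibiting polymerase I releases some, such as EXOSC10, into the nucleoplasm and makes tracks clearer, whereas high doses also inhibit polymerase II and can impair recruitment. If it helps without raising background γH2AX, treat controls and knockdowns alike.

Next, move to coated glass-bottom multiwell plates and irradiate saved positions, keeping each batch short enough that recovery times are comparable. Acquire one autofocused plane at 20x or 40x, after checking on the pilot samples that this agrees with your stacks. Fixed plates can go on any suitable widefield system, freeing the laser microscope.

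Automate scoring in CellProfiler or Fiji. Segment nuclei with DAPI, define tracks from γH2AX, and measure target enrichment over flanking nucleoplasm, excluding nucleoli. Record γH2AX intensity too, and use the laser coordinates if a knockdown weakens it.

About 30 to 50 cells per condition in three independent transfections is a sensible start, with non-targeting and positive controls on every plate. Screen all twenty knockdowns at one peak time point with your clearest targets, then reserve time courses, independent siRNAs and directly fixed comparisons for the hits.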